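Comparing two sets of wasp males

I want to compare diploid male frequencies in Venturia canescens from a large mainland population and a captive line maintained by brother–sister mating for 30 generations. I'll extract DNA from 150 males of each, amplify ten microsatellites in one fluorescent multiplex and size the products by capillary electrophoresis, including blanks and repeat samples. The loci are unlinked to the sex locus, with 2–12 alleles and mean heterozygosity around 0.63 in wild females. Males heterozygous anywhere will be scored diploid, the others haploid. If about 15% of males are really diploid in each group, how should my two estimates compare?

I can only recognise a diploid male here if he is heterozygous somewhere, so I need the chance that he is homozygous at all ten loci in each group.

For the mainland, treating the loci as independent and similar gives roughly 0.37 to the tenth power, or one in 20,000. Diploid males come disproportionately from related parents, but even for sons of a brother and sister I get only about 0.2% missed. That is negligible.

The captive line is different. Continued sib mating removes about 19% of the remaining heterozygosity each generation, leaving roughly 0.2% after 30. Starting from 0.63, that is about 0.001 per locus, so I would detect only around 1% of diploid males across ten loci. Most likely the line is fixed at all of them. Could selection preserve enough variation? It does at the sex locus, because females must be heterozygous there, but these markers are unlinked and get very little protection. The line keeps producing diploid males, whose single peaks look just like those of haploids, and repeats will faithfully reproduce the wrong call.

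So I expect about 15% for the mainland, or 22 to 23 of 150 males, and probably zero for the captive line, despite equal true frequencies. I would first genotype some captive females, since these known diploids should also score as haploid under this rule. For the comparison itself, I would measure ploidy in both groups by flow cytometry of nuclei from heads, with females as the diploid reference.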